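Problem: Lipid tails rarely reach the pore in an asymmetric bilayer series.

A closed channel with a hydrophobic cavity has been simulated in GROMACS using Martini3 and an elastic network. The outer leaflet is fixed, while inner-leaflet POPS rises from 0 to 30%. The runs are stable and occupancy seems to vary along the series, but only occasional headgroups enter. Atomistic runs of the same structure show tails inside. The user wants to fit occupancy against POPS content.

Likely cause: The cavity may be full of water. Pores that dewet atomistically can remain hydrated in Martini3, perhaps because the network stops the lining from rearranging. Hydration can control both the amount of lipid entering and its dependence on composition, so your curve could flatten in a dry pore. Longer runs may simply stay wet.

Remedy:

1. Duplicate every point in the series. Leave one copy wet and delete the cavity water from the other, matching all other settings.

2. Keep that copy dry with a water-only potential, V = ½k(R − r)² for r < R and zero beyond. Measure r from the centre of a ring of pore-lining backbone beads. Start near R = 1.1 nm, which suits BK channels, and adjust R and k in short runs until only the cavity is dry.

3. Implement this as a spherical flat-bottomed position restraint with a negative radius, placing every water's reference coordinates at the centre. The sphere is stationary, so restrain the backbone at about 1 kJ/mol/nm² in both copies and check alignment.

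4. Collect tens of microseconds per condition, taking errors from independently built replicas.

5. Count water, headgroup beads, tail beads and distinct lipids in a fixed cylinder fitted to the cavity.

6. Multiply bead counts by about four to compare with atomistic waters or lipid heavy atoms. Occasional headgroups among water do not demonstrate block.

7. Fit the two series separately, provisionally treating wet as an intermediate and dry as fully closed. Before blaming charge, include a matching neutral control, such as pure POPE for a POPE:POPS leaflet.

Limits: Support for this remedy is thin and comes from a single channel, so measure hydration with your own network. Imposed drying gives neither the frequency of dewetting nor the accompanying protein motions. Skip it for pores known to stay hydrated.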